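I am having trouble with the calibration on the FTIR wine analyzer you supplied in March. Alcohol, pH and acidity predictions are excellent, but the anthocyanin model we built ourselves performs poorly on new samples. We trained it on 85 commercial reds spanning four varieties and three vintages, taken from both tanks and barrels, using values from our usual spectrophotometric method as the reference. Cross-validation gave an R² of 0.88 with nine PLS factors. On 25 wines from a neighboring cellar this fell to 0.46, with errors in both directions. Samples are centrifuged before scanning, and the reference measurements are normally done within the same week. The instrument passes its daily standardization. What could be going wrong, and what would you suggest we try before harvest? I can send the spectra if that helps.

Most likely the model has learned variety, age and cellar patterns that track anthocyanins only in your wines. Their infrared signal is weak and overlaps with tannin, so nine factors on 85 samples can easily overfit. Your other results suggest the instrument is fine.

I would check these in order:

1. Repeat cross-validation, leaving out whole vintages or varieties and keeping related lots together. If R² collapses, try four to six factors and roughly 950 to 1,600 cm⁻¹.
2. Check the new wines' spectral residuals and Mahalanobis distances. High values mean the calibration needs more wines like them.
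3. Rerun ten wines in duplicate with same-day scans and reference assays. Poor agreement between duplicates, or with any values the neighbor supplied, points to the reference method. A week's delay matters mainly for very young wines.
4. Compare prediction error in mg/L with cross-validation error. If they are similar, a narrower concentration range explains the lower R².

Before harvest, add those 25 wines and about 50 diverse others, reserving another cellar's wines for validation. Fermenting samples will need their own calibration. If errors remain too large, use FTIR for screening and report spectrophotometric values.

Please do send the spectra, with reference values, varieties, vintages and analysis dates.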